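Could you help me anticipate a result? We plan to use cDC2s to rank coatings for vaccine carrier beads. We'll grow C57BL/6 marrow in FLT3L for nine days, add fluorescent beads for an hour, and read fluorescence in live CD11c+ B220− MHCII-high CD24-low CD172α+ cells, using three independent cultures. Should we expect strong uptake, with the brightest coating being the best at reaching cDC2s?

Your ranking relies on a marker pattern meaning one cell type throughout a developing culture. Such patterns are validated on a limited range of samples, and elsewhere they can admit other things, which get counted under the expected name. Listeria typing suffers from this: some strains give the PCR bands of a serotype they don't belong to, and repeating the PCR merely repeats the overcount.

In FLT3L cultures, the extra members are CD115+ CX3CR1+ precursors of the dendritic lineage, which can fill half your gate. They happen to capture far more beads than cDC2s do, while priming T cells poorly. So expect a bright signal, much of it from precursors. Your winning coating could simply be the one they prefer.

Add CD115, CX3CR1 and CD83 to the panel, and keep cells cold during staining because CD115 is labile. Set boundaries with fluorescence-minus-one controls, then rank the coatings within CD115− CX3CR1− cells, separating CD83+ mature from CD83− immature cDC2s. Compare 37°C with 4°C for each subset, and report the precursors separately. Expect only modest uptake in the double negatives, and sort those for any follow-up priming assay.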